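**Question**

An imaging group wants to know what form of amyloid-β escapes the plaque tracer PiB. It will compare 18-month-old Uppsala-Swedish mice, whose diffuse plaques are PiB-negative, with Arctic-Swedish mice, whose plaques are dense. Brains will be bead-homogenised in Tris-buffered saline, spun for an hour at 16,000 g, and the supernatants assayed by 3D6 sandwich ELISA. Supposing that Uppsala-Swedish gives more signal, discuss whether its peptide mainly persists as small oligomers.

**Model answer**

The inference rests on what remains after a cleanup. Such steps sort material by physical behaviour, so the remainder can misrepresent the original. For instance, spinning a small batch of cargo-loaded vesicles to remove free cargo can erase nearly all their signal, probably because few vesicles are recovered, and make a working carrier seem useless.

Here the spin should discard dense cores, while probably sparing fragments shaken from diffuse plaques. The ELISA counts such fragments as aggregates, so the group could mistake deposited peptide for oligomers.

The conclusion does not follow. Rapidly aggregating amyloid-β in loose deposits can give the highest 16,000 g signal even with less total peptide and fewer small oligomers. The group should centrifuge part of each supernatant at 100,000 g, assay both parts in dilution series, and calculate the sedimentable share as 1 − C100/C16, using the concentrations after each spin. Uppsala-Swedish should show the larger share and drop below Arctic-Swedish at the higher force.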